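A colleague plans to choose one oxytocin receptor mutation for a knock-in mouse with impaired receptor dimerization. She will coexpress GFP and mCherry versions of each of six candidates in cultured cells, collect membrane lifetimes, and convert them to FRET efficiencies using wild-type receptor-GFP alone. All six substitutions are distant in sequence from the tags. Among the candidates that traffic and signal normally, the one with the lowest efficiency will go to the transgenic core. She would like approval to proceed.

Using one wild-type reference is customary, but here it would favor any candidate with a long intrinsic donor lifetime, whether or not it dimerizes. A receptor mutant can pass both of her functional checks and still have a baseline offset large enough to cancel the whole FRET signal. Such an offset might stem from the substitution or from some unrelated feature of the construct. Her panel could be free of this, but a single affected candidate could send the wrong allele into mice.

She should add a donor-only dish for every candidate in every session, using the same GFP plasmid as in its paired dish. She should compare baselines in about ten cells each, at the membrane and with fixed settings. Each efficiency is then E = 1 − τDA/τD, with the candidate's amplitude-weighted lifetime with acceptor on top and its own donor-only value underneath. Any candidate with a different baseline also needs an emission spectrum.

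I approve the imaging with those six added dishes, and the mouse order should wait for the resulting ranking.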